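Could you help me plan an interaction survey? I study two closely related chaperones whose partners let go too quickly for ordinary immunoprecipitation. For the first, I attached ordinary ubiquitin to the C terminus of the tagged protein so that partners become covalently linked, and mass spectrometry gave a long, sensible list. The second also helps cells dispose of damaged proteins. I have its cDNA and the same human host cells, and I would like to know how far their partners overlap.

Most people would first drop the second cDNA into the vector that already works. However, wild-type ubiquitin can serve one chaperone well and leave its close relative with essentially no hits. The likely explanation is that chains grow on lysine 48 of the fused ubiquitin and send both bait and catch to the proteasome. Your second protein's role in disposal makes it a particular concern.

I would set up these ubiquitin-activated interaction traps as follows.

1. Build both baits with K48R ubiquitin. This matters more than anything below. Remake the successful one too, or a difference between ubiquitins could pass for a difference between chaperones.
2. Make a matching ΔGG version of each, lacking the two terminal glycines needed for conjugation, and a ubiquitin-only control.
3. Blot the lysates. Active baits should form conjugate ladders, and ΔGG versions should not.
4. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions. Halving the replication may cost you most of the list.
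5. Normalize to recovered bait and fill missing values from the lowest 5% of intensities. For each protein, divide mean active intensity by mean ΔGG intensity.
6. Obtain p-values from 1,000 random reassignments of the sample labels, and hold the false discovery rate at 5%.
7. Remove ubiquitin-only hits, check for known co-chaperones, and base the overlap on partners that recur in independent experiments.
8. Repeat with a substrate-binding mutant. Partners that disappear are likely clients.

Some baits tolerate wild-type ubiquitin. The evidence for the failure comes from a single cell line, and degradation has only been inferred. You could compare ladders from both ubiquitin variants with and without brief proteasome inhibition, although that diagnostic is untested. Proximity biotinylation offers an independent check because it needs no fused ubiquitin.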